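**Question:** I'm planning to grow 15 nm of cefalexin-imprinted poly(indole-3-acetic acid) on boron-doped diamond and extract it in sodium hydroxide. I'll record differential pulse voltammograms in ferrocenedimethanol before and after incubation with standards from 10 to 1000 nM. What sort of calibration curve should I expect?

**Best answer:** That depends on how easily your probe reaches its full current. A response driven hard against its limit conceals changes underneath. For instance, mice with a desensitised appetite receptor can respond normally to a large dose of its activator, and only a small dose exposes the difference.

Your fast probe acts like the large dose. Extraction opens pores and can halve the film's thickness, after which ferrocenedimethanol reacts readily with or without bound drug. Expect a nearly flat curve, easily mistaken for failed imprinting.

You need a probe that is still impeded after extraction, however well it was blocked beforehand. Hexaammineruthenium fails too, but ferricyanide works, probably because the anionic film repels it or because it must approach the electrode more closely. Accept its lower baseline. Extract for 30 minutes in stirred 0.1 M NaOH and read in 10 mM ferricyanide at pH 7.4, looking for substantial but incomplete recovery of the bare peak. Then plot fractional drop against log concentration beside a non-imprinted control.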